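When a tagged gene rescues a yeast defect, it is easy to conclude that extra normal protein is enough. Yet the altered end can itself produce the rescue, by an unknown mechanism, while the untagged gene does nothing.

Conversely, a light-driven ion pump tested in frog egg cells can lose its current when tagged directly at its tail, possibly through obstruction or poor surface delivery. Either way, the attachment decides a result attributed to the protein.

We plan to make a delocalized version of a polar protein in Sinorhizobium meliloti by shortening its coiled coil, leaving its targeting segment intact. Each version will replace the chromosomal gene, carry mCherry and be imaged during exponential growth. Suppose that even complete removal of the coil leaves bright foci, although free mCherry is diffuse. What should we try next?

Every deletion shares one attachment, whose added contacts could hide a defect. As in yeast, and unlike the pump, the tag may be doing the rescuing. We might discard the very mutant that we wanted, and call the remainder sufficient.

In E. coli, mCherry can apparently substitute for a lost dimerization domain despite being classed as monomeric. Whether it does so here needs testing before we cut further. Retag the coil-free fragment with strictly monomeric superfolder GFP, carrying lysine at 206, and with dimerizing variants carrying alanine at 206 or tyrosine at 149. Match linkers and abundance. If pairing explains the foci, only the dimerizing fragment fusions should localize, while free tags stay diffuse and the monomer-tagged full protein stays polar.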